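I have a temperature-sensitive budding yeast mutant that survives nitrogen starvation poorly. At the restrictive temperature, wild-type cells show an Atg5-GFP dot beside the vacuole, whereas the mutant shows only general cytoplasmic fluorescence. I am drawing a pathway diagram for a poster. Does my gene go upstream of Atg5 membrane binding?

You cannot tell yet. Atg5 can lose its dot while remaining on membranes, provided it is spread too thinly to see. Starve both strains at the temperature and for the time you used for microscopy, lyse without detergent, and pellet the membranes. Compare Atg5 and Atg18 in the pellets, normalized to a membrane marker, and assess Atg8 lipidation on a urea gel. Reduced pellet signals with unchanged totals would support your placement. If those signals hold or increase, your gene probably acts after binding, and the Atg8 blot shows whether lipidation is also affected.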